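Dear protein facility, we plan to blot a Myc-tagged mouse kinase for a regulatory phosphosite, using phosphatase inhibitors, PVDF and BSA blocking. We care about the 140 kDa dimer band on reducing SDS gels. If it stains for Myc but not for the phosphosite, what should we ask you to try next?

Your protein reaches the gel still paired, and a binding site tucked inside an assembly can go undetected however abundant it is. Some histidine-tagged proteins likewise slip through nickel columns until incubated with detergent, possibly because the tag is hidden. Your partner subunit could shield the phosphosite while leaving Myc exposed, making the dimer look unphosphorylated.

SDS-resistant dimers can conceal phosphosites even on a Western, so ask us to dissociate yours by prolonged incubation in reducing 2× SDS loading buffer. Provided the modification tolerates heat, we would explore 5 to 60 minutes at 95°C, checking with Myc that monomer accumulates as dimer disappears. We would then probe the released monomers for the phosphosite, next to your usual preparation.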